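A warm flask of cellulose and copper enzyme stops making product after a few hours. According to my reading, new enzyme can revive it, but topping up the ascorbate that fuels it can weaken the recovery, probably through peroxide damage.

A small digest of bead-bound transfer RNA behaves comparably. Beads beyond those needed for capture can reduce the measured product, possibly because they get in the digesting enzyme's way. In both, an intended boost becomes a handicap.

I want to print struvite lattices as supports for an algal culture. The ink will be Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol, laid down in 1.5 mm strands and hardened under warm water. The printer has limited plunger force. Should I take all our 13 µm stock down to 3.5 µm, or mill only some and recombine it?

Treating the whole stock assumes that if some helps, more helps further. Fines are my ascorbate or beads, and flow and struvite are the outputs at stake. The particular penalty is a fact about this paste: all-fine powder takes more force to extrude and sets to dittmarite with very little struvite, probably because water gets in poorly. I cannot count on thin strands to prevent that.

Since milling everything does not even improve conversion, I will recombine, using three parts coarse to one part 3–4 µm powder. This extrudes more easily than either alone, probably through better packing. I will measure plateau force through our nozzle, check a hardened lattice by diffraction, and trim the fines as far as printing allows.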